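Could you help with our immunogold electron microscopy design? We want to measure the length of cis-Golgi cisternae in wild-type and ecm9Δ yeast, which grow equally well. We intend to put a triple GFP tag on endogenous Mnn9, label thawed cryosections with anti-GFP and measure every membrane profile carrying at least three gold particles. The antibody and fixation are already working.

Change the antigen first. Mnn9 is depleted from the ecm9Δ Golgi, so real cisternae could miss your gold threshold whatever tag you use. The tagged mutant may also be unobtainable despite its healthy growth.

Choose a protein outside mannosylation, which rules out Anp1 and Vrg4 too. Start with Yol107w-3×EGFP, which both backgrounds tolerate. Its cis specificity needs checking, so colocalize it with Anp1 in wild-type cells. Compare its abundance, gold density and position relative to Sec7 in both strains before measuring lengths.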